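It would be easy to conclude, from thousands of concordant sequencing reads, that certain messenger RNA tails often begin with uridine. Yet a pattern that is striking after ligation and PCR can nearly vanish with other preparations, for reasons still unknown. All those reads came through one library. Abundant data cannot test a step that they all share.

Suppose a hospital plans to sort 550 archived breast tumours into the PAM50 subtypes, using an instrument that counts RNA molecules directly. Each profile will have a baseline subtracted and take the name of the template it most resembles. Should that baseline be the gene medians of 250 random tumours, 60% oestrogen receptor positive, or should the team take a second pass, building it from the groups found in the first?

The first option sounds ample, but every label would pass through one draw, as every read passes through one library. In this case we know why it matters. Subtypes overlap, many tumours resemble two templates almost equally, and a nudge to the baseline tips them over. With RNA sequencing, even large, receptor-matched draws disagree on about one call in twenty. The hospital should suspect that its own list would look more definite than it is.

The RNA tails need another laboratory method, whereas the tumours can be helped by arithmetic, so take the second pass. Classify all 550 provisionally, and find each gene's mean log2 expression within each subtype. Average those means, giving each subtype an equal vote and omitting Normal-like if it is scarce. Subtract the result from the original values and classify again. With sequencing, disagreement falls to about one in a hundred. To find the figure for this instrument, repeat the entire exercise from ten random starts and count the labels that differ between each pair.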